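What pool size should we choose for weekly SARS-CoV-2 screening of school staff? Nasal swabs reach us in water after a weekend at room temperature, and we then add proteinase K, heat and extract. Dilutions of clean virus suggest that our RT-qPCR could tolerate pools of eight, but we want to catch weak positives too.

Pooling eight costs about three cycles, and nasal RNases may consume that margin over the weekend, which clean virus cannot reveal. First move the proteinase K into the collection water (1 mL, nuclease-free, 0.4 mg/mL). Filled tubes store for around two weeks without chilling and should protect swab RNA for three days. They also permit closed-tube heating, with 30 minutes at 37°C preceding 30 at 75°C, though you must validate inactivation. This rests on little data, so choose your pool size using weakly spiked nasal fluid held over a weekend, and confirm with paired patient swabs.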